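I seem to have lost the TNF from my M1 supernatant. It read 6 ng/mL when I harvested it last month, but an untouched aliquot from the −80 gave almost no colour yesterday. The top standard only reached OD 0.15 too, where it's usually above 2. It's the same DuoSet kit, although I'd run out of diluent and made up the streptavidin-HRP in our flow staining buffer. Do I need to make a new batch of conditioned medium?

No, keep your medium. The standard failed too, which points to the assay. Flow buffer often contains sodium azide, which inhibits HRP, so check the recipe.

- Rerun with fresh streptavidin-HRP in the specified diluent, usually 1% BSA in PBS, without azide. Dilute samples about 1:10 and 1:20 to bring 6 ng/mL onto the curve.
- Before using a plate, add a little conjugate diluted in each buffer to TMB. Strong blue only with the proper diluent implicates the flow buffer. If neither turns blue, try fresh TMB, then fresh conjugate.
- If the curve still fails, use a new standard vial and check both antibodies.

TNF should keep well for a month at −80 °C. Use another untouched aliquot if you can spare one.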